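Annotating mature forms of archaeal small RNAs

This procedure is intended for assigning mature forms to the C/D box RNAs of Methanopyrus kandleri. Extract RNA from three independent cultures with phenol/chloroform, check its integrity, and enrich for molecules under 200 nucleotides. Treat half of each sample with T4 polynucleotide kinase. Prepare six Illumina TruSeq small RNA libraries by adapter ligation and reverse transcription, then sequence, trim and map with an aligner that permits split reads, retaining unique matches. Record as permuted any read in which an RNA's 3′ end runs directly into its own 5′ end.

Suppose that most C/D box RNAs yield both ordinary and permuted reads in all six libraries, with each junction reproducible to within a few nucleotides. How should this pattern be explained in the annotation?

A read running from an RNA's 3′ end into its own 5′ end implies that those ends were joined, so the question is when. Library ligation deserves consideration because C/D box RNAs fold with their termini close together. However, TruSeq first attaches a preadenylated 3′ adapter using a truncated ligase without ATP, conditions that strongly disfavour circularization. The later 5′ ligation could close leftover molecules, but these would lack adapters and would have to reopen and acquire both to be sequenced. That could supply rare reads, but hardly a consistent pattern across most of the family. Junctions also occur without kinase treatment, so they do not depend on that end repair.

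Reverse transcriptase template switching could also generate apparent junctions, but it would have to link the same termini repeatedly, across many different RNAs, while producing molecules with both adapters. This is less plausible than cellular ligation, particularly as circular C/D box RNAs are established in hyperthermophilic archaea. Circles opened by occasional nicks can accept adapters and yield exactly these reads, and slight junction variation fits variable trimming before closure.

The annotation should therefore describe these C/D box RNAs as occurring in circular form, produced by end joining in the cell, with the junction coordinates recorded. Ordinary reads are compatible with coexisting linear forms or precursors, although some may come from broken circles. Their ratio to permuted reads should not be reported as the cellular proportion, because intact circles escape adapter ligation. RNase R resistance would provide independent confirmation.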